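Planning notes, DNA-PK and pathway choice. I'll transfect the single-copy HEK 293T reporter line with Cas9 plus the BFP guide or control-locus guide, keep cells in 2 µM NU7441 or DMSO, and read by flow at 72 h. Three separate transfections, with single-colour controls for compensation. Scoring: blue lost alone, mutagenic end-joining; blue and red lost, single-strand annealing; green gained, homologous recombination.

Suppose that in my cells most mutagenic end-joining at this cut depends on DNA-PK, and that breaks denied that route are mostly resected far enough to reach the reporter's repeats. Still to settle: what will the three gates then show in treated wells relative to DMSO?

Relative to DMSO, NU7441 wells should show fewer cells losing blue alone, more losing both blue and red, and probably a smaller rise in green cells.

Inhibiting DNA-PK suppresses the main source of small BFP indels, so the blue-only gate shrinks. Alternative end-joining and incomplete inhibition will leave some events there. Most diverted breaks are resected to the repeats, which can then anneal, deleting the intervening red cassette. Resection also supplies the substrate for homologous recombination, although the green gain is less certain because strand invasion competes with annealing. Control-locus wells should stay near background in all three gates with either treatment. I'll compare drug with DMSO within each transfection.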